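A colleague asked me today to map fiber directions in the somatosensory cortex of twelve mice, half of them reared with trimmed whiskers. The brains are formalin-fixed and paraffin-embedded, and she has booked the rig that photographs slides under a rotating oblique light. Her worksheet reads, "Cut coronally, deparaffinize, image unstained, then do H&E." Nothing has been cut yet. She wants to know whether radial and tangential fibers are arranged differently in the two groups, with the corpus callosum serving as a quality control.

The word "deparaffinize" comes before "image" on her worksheet, and her target is gray matter. I need to reverse that order. Computational scattered light imaging relies on differences in refractive index, and wax probably enhances them around fibers, even unmyelinated ones. After xylene the section would be nearly clear and the cortical directions would be buried in noise. H&E would bring back only a portion.

Her control would give no warning, either. The callosum stays measurable without wax, so every slide could pass while telling us nothing about cortex.

I will therefore cut at about 5 µm, float the sections onto slides, and dry them without melting the paraffin. They will get no xylene, alcohol, stain or solvent-based mountant. Once I have cleaned the exposed glass, I will choose the exposure on one of these sections, since a setting saved for H&E might clip the peaks. With the light at about 45°, I will take 36 frames, 10° apart, at that one exposure.

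For analysis, I will divide every frame by the blurred, normalized diffuser frame for its angle. In each pixel I will look for brightness peaks about 180° apart and calculate (φ₁ + φ₂)/2, modulo 180°. Where radial and tangential fibers cross, I expect two pairs.

I will hold the slides until the cortex shows distinct pairs and locally consistent directions that repeat in neighboring sections. Then she can have her H&E, and I will rescan to locate the layers and confirm that the callosal directions match. Both groups will be compared on their paraffin scans.

I should tell her that the cortical benefit has only slight, largely qualitative support, and that we can test it by rescanning a spare slide after xylene. I also cannot promise that every oriented structure is an axon.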